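An environmental chemist would naturally assume that if copper powder destroys pesticides while removing sulfur from extracts, copper granules will too. In solvent, however, properly prepared granules are gentle on them, probably owing to their smaller surface area.

A cell biologist might equally trust a standard dose of a gene carrier bearing the baboon envelope BaEV. But that dose reflects its preferred receptor, and human cells with only the alternative admit very little. Both expectations keep describing the circumstances in which they arose.

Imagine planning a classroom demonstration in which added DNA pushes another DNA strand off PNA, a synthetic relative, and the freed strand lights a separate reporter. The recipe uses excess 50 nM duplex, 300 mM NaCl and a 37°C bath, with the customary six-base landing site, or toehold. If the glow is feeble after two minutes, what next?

The custom comes from all-DNA reactions, the counterpart of the powder and the preferred receptor. It promises too much speed, so sound reagents could be discarded. Whereas the chemist gets a pleasant surprise, the teacher needs a new design.

DNA's rate levels off near six bases, but displacement from PNA keeps quickening through ten. Even there it only approaches 10⁵ M⁻¹s⁻¹, roughly a tenth of DNA's best. Lengthen the toehold to ten and allow about 8–26 minutes for 90% of the glow. Few sequences underpin those figures, so rehearse with readings every 30 seconds for an hour, and schedule the class around that curve.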